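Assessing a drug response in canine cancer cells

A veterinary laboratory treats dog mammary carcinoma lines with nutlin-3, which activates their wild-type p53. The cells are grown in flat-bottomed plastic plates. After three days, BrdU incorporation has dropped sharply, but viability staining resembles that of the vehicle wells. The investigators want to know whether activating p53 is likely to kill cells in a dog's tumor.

The natural first move is to repeat the plate assay with more drug. However, plastic itself may conceal p53-driven apoptosis, leaving only arrest visible. Instead, make Matrigel-embedded colonies the main test, and treat monolayers identically. Stain the gels without extracting the cells, calculate dead / (live + dead), and stain companion wells for cleaved caspase-3. A rise in both over the same format's vehicle control indicates apoptosis. Support for this practice comes from mouse lung tumors, and experience elsewhere is uneven, so use the comparison to establish whether it applies to canine cells.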